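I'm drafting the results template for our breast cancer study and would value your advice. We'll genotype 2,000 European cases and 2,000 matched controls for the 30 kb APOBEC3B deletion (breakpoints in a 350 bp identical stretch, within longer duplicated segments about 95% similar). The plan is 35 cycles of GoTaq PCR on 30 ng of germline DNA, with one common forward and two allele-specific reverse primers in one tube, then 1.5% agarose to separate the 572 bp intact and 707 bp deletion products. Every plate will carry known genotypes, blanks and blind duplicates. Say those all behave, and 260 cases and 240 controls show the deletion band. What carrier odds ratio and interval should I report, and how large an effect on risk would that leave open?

I'll start with the counts. Carriers make up 13% of cases and 12% of controls, so the odds ratio is (260 × 1,760)/(240 × 1,740), or 1.10. The standard error of its logarithm is about 0.096.

Could recombination have produced other deletions that I would miss? Crossovers anywhere within the identical 350 bp give the same product, so only those elsewhere matter. The common deletion behaves as a single ancestral allele, and 12% carriers is about what I expect in Europeans. Even if I missed a tenth of true carriers in both groups, they would make up only about 1.5% of my apparent non-carriers, shifting the odds ratio by roughly 0.002. That is negligible beside the sampling error.

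Next I wonder about competition in the tube. Thirty nanograms holds roughly 9,000 haploid genomes, giving a heterozygote about 4,500 copies of each allele, so chance dropout is implausible. The reaction will probably plateau before cycle 35, and the shorter product may be favoured, but even a 5% advantage per cycle over 25 cycles gives only about a threefold imbalance. Both bands should remain visible and well separated, as the known heterozygotes confirm.

Could unfinished strands switch between the repeats and manufacture a deletion band? That would threaten every intact sample, yet the known non-carriers stay clean and nearly 88% of participants lack the band, so it isn't happening at a meaningful level.

I would report a carrier odds ratio of 1.10, with a 95% interval of 0.91 to 1.32 (p about 0.34), using a matched analysis for the final figure if matching was individual. This shows no clear association, while leaving open anything from about 9% lower to 32% higher odds, and approximately the same range for risk. It argues against an effect of 1.5-fold, but cannot exclude a modest 10 to 30% increase.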